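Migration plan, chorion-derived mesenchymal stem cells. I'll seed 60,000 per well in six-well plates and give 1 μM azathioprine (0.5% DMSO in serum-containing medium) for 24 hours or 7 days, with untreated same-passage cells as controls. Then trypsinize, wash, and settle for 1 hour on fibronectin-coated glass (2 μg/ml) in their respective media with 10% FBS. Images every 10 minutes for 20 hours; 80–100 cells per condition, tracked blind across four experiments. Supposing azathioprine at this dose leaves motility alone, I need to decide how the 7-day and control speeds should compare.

Your treated cells receive DMSO as well as azathioprine, including during imaging, so the solvent is the first thing to weigh. DMSO can alter actin, spreading and differentiation, but pronounced effects generally need around 1–2% or more. At 0.5% in serum-containing medium, mesenchymal cells usually tolerate it well, even for a week. To mislead you it would have to shift speed by roughly 10–15%, my estimate of what four experiments could resolve, and I would expect less. A matched vehicle well is still the way to attribute any difference that does appear.

Culture density could also matter. You start at about 6,000 cells per square centimetre, so wells may approach confluence by day seven, and azathioprine could slow that growth. However, you replate everything onto the same fibronectin surface and track individual cells for 20 hours. Proliferation therefore doesn't feed directly into the readout as it would in a scratch assay, and carryover from crowding should be modest at equal replating densities.

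If azathioprine leaves motility alone, expect the 7-day and control speeds to be about the same, with a ratio near 1 and broadly overlapping distributions. Early spreading may affect the first few hours, but should do so similarly in both groups.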